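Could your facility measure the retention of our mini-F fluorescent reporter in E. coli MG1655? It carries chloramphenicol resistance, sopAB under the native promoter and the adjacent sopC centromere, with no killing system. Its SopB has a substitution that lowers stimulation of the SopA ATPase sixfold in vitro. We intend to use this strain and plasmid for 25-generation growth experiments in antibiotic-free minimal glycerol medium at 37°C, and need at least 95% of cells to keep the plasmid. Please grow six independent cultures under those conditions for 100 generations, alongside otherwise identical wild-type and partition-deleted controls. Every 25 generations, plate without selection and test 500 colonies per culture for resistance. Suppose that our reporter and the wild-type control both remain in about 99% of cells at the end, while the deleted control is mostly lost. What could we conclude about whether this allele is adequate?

The requirement of 95% retention after 25 generations allows a loss rate of about 0.2% per generation. Retention of 99% after 100 generations corresponds to about 0.01%, roughly twenty times lower. With 3,000 colonies tested per time point, the counting uncertainty is around 0.4 percentage points, far too small to close that gap, and the first sample measures the intended duration directly.

High retention can mislead when something other than partition maintains a plasmid. A high copy number would make random inheritance sufficient, and a growth advantage could let carriers outcompete cells that had lost it. Either would also preserve the otherwise identical partition-deleted control, yet that plasmid is mostly lost. The same control shows that the assay detects loss under these conditions. There is no killing system to remove plasmid-free cells, and plating without selection allows them to be counted. Chromosomal integration could preserve resistance, but it is too rare to plausibly dominate six independent, unselected cultures.

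The sixfold biochemical defect does not contradict the result. Stimulation of the SopA ATPase helps drive partition, but retention need not fall in proportion to a rate measured in vitro, and the remaining activity may be ample. The allele could still alter plasmid positioning, or perform worse during rapid growth in rich medium. Nor would similar endpoints establish identical loss rates, since each rests on only about thirty sensitive colonies. These limits would matter for a claim that the substitution has no effect on partition. They do not affect the proposed use, which involves the same strain, plasmid, medium and temperature as the test, for a quarter of the time.

On the supposed results, the allele can be judged adequate with high confidence, with expected retention above 99% at 25 generations. The measurement should proceed as designed, and that outcome would justify using the reporter without repairing SopB or adding further controls.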